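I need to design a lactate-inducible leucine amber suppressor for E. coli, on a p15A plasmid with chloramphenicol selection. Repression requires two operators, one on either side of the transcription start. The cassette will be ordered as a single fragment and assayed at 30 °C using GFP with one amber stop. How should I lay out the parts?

One element I can't discard will be transcribed ahead of an RNA whose end matters. Any such leftover has to come off or be tolerated, and neither is assured just because natural precursors get trimmed.

If I simply append the tRNA, the second operator becomes its leader. In this system that can wipe out suppression, RNase P notwithstanding, and the reason hasn't been established. I'd have a switch that stayed dark in lactate. Borrowing a native tRNA leader is appealing, but untested.

I'll use the arrangement known to restore function: both operators stay put, and a hammerhead ribozyme follows the transcribed one. It tolerates upstream RNA and can cut immediately before the tRNA's first nucleotide. I'll write its 5′ arm as the reverse complement of the tRNA's first several bases, abut the mature tRNA directly, and add a processable trailer and terminator. Before ordering, I'll check that no stray base lies between the cut and the tRNA.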